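How does something that works come to score zero? I have been reading about antiviral coatings, which are normally judged against the uncoated material. During long wet contact, bare stainless steel can itself remove most of the recoverable virus, so a good coating seems to add nothing.

Malaria parasites offer another route. A line is engineered to lose a transport protein when a drug is withdrawn, but its transport can be poor even on the drug, possibly because expression is never fully restored. Withdrawal changes little, and the protein looks dispensable. Both references have already travelled in the direction being tested.

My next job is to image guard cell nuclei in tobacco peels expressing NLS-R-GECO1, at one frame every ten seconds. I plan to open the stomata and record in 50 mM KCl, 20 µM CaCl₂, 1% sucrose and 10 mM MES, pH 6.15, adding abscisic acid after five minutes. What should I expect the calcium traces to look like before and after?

Here too I am calling a condition zero without knowing that it does nothing, and whatever it does will come off my effect. The bath is my bare steel, and the first five minutes are my parasites on the drug. I might see irregular peaks on both sides of the addition, with the later ones scaled down by an inflated baseline, and wrongly decide that tobacco hardly responds.

In Arabidopsis, 20 µM CaCl₂ is enough to make guard cell nuclei fluctuate despite 50 mM KCl. The mechanism is unknown, so for tobacco this is only a suspicion. I will open all the peels in full buffer, then compare 45-minute recordings with and without added CaCl₂, including a vehicle-only switch. If calcium is responsible, the traces without it should be flat. In that case I will use that version for baseline and hormone, keep the withdrawal short, and confirm that the cells still respond.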